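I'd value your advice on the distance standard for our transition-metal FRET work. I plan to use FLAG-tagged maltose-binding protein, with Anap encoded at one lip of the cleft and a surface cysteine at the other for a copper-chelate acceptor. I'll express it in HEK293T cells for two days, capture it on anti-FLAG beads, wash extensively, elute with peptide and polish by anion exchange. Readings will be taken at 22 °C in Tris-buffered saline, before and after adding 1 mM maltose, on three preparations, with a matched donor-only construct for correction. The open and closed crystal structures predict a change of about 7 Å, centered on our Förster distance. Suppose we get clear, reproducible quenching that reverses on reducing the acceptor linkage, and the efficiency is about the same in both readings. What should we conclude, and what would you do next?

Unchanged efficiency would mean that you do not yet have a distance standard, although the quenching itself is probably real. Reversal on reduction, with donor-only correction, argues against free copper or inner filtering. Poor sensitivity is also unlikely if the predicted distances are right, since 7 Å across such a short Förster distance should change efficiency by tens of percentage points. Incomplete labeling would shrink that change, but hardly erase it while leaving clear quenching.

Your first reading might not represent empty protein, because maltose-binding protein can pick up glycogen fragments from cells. Does any step actually show that the pocket has been emptied? Washing should remove maltose, which lets go quickly, but that says little about a large branched glucan whose many chains allow repeated rebinding. The protein stays folded throughout purification, so such a ligand could travel with it. It would then be closed in both readings, and all three preparations would agree. Since 1 mM maltose is already far above the normal dissociation constant, adding more would not help.

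I would conclude that the buffer reading cannot be assigned to the open state, with a host ligand as the leading but unproven explanation. An efficiency near the closed prediction would strengthen that suspicion.

Next, keep the probe sites and weaken the pocket in both constructs by replacing a sugar-stacking tryptophan with alanine, so that bound material washes out more readily. Titrate maltose to a plateau, allowing for tens of millimolar. Accept the standard only if efficiency starts lower and rises by roughly the predicted amount.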